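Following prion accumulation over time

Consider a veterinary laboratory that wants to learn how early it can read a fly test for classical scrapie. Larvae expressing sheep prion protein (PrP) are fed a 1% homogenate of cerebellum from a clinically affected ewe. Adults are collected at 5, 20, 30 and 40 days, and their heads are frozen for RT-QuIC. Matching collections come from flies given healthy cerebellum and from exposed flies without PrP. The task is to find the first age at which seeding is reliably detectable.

A time course of this kind arises because ingested prions convert the fly's PrP, so that seeds build up with age. In RT-QuIC, those seeds drive recombinant PrP into fibrils, which a fluorescent dye reveals.

Whether this signal tracks exposure depends on what the larvae ate. After a meal of infected blood, PrP flies can lose climbing ability and die early although their heads remain negative, and such samples must be judged by phenotype against matched controls. Extremely dilute brain can also fall below the seeding limit. Here the inoculum is cerebellum at a high dose, so the ordinary seeding analysis applies.

Test several independent head pools at each age, using equal tissue input and replicate wells. Fix the threshold and run length beforehand. Plot the fraction of positive wells and the time to threshold against age, then choose the earliest age at which exposed PrP pools are consistently positive and both control series are negative. A signal that strengthens with age only in exposed PrP flies points to new seeds, because residual inoculum cannot increase.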